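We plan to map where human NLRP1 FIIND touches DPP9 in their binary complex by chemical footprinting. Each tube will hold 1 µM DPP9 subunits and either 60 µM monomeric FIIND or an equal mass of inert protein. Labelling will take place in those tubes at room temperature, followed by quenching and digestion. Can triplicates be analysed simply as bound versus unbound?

The analysis assumes that a complex once formed is still there when measured. That assumption overstates success if the measurement imposes a harsher requirement. For this pair, dilution can do so. Cleaved FIIND releases too little UPA to build the ternary complex, and the weak binary one dissociates during SEC–MALS. Not all laboratories find this, so ternary preparations should be checked with and without separately expressed UPA.

Here, however, nothing dilutes the proteins before labelling ends, and free FIIND remains near 59 µM. Occupancy is F/(Kd + F), where F is that concentration. With a Kd of 2–4 µM, about 94–97% of sites are filled. Dissociation afterwards cannot erase a covalent label.

Proceed with the triplicates, and compare the two conditions peptide by peptide as bound and unbound.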